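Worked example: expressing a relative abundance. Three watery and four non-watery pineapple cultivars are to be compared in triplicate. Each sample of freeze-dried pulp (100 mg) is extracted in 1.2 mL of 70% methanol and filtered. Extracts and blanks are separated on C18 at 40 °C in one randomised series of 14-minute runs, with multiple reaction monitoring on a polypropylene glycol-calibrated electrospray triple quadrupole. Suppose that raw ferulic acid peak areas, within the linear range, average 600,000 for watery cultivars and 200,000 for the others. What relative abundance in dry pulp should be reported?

Within the linear range, peak area is proportional to the amount of ferulic acid injected. Every extract represents the same mass of dry pulp in the same volume, 100 mg in 1.2 mL, so those factors cancel. The same compound is measured in both groups, so its response factor also cancels, and no absolute concentration is needed.

Because these are raw areas, could a change in electrospray sensitivity have produced the difference? Seven cultivars in triplicate give 21 injections, which at 14 minutes each take about five hours, plus blanks. Over that time, a normally functioning triple quadrupole might vary by roughly 5 to 15%, far short of a threefold change. Randomisation also spreads both groups across early and late injections, so drift mainly adds scatter, and fluctuations between injections tend to average out over the nine watery and twelve non-watery samples. The mean areas can therefore be compared directly.

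Taking the non-watery cultivars as the reference gives:

Relative abundance = 600,000 ÷ 200,000 = 3.0

This corresponds to a 200% increase, or a log₂ fold change of about 1.58.

**Per unit mass of dry pulp, extractable ferulic acid is on average about 3.0 times as abundant in the watery cultivars as in the non-watery cultivars.**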